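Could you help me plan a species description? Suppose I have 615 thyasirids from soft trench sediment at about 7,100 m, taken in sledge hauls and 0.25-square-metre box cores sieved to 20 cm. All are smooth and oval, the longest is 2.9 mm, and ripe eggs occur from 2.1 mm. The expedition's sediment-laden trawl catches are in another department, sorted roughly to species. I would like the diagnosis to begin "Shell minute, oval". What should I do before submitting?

Visit that other department first. Your two gears can return hundreds of small trench thyasirids without any of the large ones, which can be more angular and have a stronger lunule, sulcus and undulations. You could end up naming the small stage of a species already described. The eggs show maturity at 2.1 mm, but growth can continue afterwards.

Select the hauls that dug deepest and carried the most mud. These can hold large shells that the other gears miss, though the evidence is limited, so compare the maxima by gear yourself. Be sure to open the jars assigned to related species. Try linking any bigger shells to yours through the prodissoconch or DNA. Then measure a series to 0.1 mm, describe small and large shells separately, and report gear, sieved depth, ripe size and maximum size.

If bigger shells match, rewrite the diagnosis and recheck existing names. Keep "minute" if deep, bulky hauls from several sites give many specimens with your present limit. If the hauls are unsuitable, submit anyway with "Shell to 2.9 mm in the material examined; full-grown size and form remain unconfirmed."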